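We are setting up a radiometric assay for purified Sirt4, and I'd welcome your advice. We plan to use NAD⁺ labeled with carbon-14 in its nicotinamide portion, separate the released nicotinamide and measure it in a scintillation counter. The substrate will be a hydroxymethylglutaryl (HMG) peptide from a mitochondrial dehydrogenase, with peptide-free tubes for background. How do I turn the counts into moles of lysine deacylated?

Dividing the corrected counts by specific activity gives moles of nicotinamide, and getting to lysine takes a second measurement. With Sirt4 and HMG-CPS1 peptide, nicotinamide in a coupled assay comes to between two and three times the deacylation found by mass spectrometry, while acetyl-CPS1 shows no such difference. Your counter follows the same molecule, and peptide-free tubes cannot capture an excess that requires peptide. Whether your sequence behaves this way is unsettled, so assume neither equality nor the CPS1 ratio.

Start with this check:

1. Prepare unlabeled reactions otherwise identical to the radioactive ones.
2. Withdraw samples initially and at your endpoint into equal volumes of 0.5% trifluoroacetic acid.
3. Determine HMG peptide and deacylated peptide by LC-MS, with a standard curve for each because they may ionize differently. Make sure the fall in one accounts for the rise in the other.
4. Take the acetyl version of your peptide through both procedures as a control.

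Present the counts as nicotinamide released, and take moles of lysine deacylated from the LC-MS.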